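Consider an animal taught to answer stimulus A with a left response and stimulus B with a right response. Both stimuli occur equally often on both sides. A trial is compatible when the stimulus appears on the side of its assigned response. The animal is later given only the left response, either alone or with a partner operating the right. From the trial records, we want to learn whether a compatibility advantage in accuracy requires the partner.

Start by splitting accuracy into two response rates, for each animal and condition. Let H be the probability of responding to A, and F the probability of responding to B. Alone, the animal is correct when it acts on A or withholds on B, so

accuracy = (H + 1 − F)/2.

Writing c for compatible and i for incompatible gives

effect = [(Hc − Hi) − (Fc − Fi)]/2.

Two-choice training rewards acting on every trial. If that habit persists, all four rates equal one, both accuracies equal one half, and the effect must be zero, whatever the animal's spatial bias. Comparing a joint effect against this forced zero can yield a significant interaction with no social cause.

An informative control therefore requires H to be clearly above F. Subjects that already meet this requirement need no retraining. For the others, proceed as follows.

1. Teach withholding with central stimuli, so that position plays no part. Move from forced-correct trials to trials allowing errors, rewarding correct action and correct inaction.
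2. Raise the wait from roughly one second to the test duration, requiring 80% correct in two consecutive 40-trial blocks per increase.
3. Require eight of ten correct in a refresher before each session, and recheck H and F during testing.
4. Run the solo task with and without rewards for withholding, in counterbalanced order. The rewarded version matches a joint task in which either animal's success feeds both.
5. Collect the other conditions afresh, and estimate compatibility by condition with a binomial mixed model.

A solo effect now shows that a partner is unnecessary. Directional movements might contribute, so consider a single button. An effect confined to pairs still needs a matched nonsocial control for spatial referencing. Without a working solo control, co-representation is neither established nor excluded.

The algebra is exact, but evidence on what retraining reveals is thin and laboratories differ. Check by comparing your animals' solo effects before and after training.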